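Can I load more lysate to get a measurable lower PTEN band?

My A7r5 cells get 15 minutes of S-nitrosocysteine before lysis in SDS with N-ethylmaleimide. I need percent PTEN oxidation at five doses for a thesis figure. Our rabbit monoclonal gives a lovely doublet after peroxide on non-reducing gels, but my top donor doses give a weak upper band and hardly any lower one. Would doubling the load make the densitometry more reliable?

Extra lysate will not fix this, because the weakening upper band is probably your result. This donor can leave PTEN in an oxidized state that the antibody largely overlooks. A lower-band fraction then reads too low at any load. Your doublet only shows that the peroxide product is detectable.

Remove the excess N-ethylmaleimide and split all samples, including zero dose, three ways: vehicle, 20 mM ascorbate and 20 mM DTT. Allow 30 minutes at 25°C away from light, add non-reducing sample buffer with 100 mM maleimide, and load them side by side.

Normalize each upper band to total-protein stain, never to summed PTEN. From the vehicle lanes, graph 100 × (1 − treated/untreated). Label it "percent loss of reduced PTEN," since it has not been calibrated as absolute occupancy.

DTT should return every dose to the same level. Otherwise, consider lost protein, irreversible oxidation or incomplete reduction. If ascorbate restores nothing despite working on a known S-nitrosothiol, DTT recovery argues for a disulfide. In your thesis, describe epitope masking as an inference, because the cysteines responsible have not been mapped.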